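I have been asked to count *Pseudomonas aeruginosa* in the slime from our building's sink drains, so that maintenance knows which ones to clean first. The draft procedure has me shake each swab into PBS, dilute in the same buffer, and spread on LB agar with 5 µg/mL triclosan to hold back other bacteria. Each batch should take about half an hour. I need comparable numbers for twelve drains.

I should change the agar. Half an hour in PBS can leave this normally resistant species alive but much less able to form colonies on LB-triclosan. The shortfall depends on strain and apparently on plating density, so I could rank the drains wrongly, and no single multiplier would fix it. I will keep the buffer and plate on Vogel–Bonner minimal agar without triclosan. Drain slime is untested territory, so I will confirm colony identities and check that PBS-treated isolates give similar counts on that agar and plain LB.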